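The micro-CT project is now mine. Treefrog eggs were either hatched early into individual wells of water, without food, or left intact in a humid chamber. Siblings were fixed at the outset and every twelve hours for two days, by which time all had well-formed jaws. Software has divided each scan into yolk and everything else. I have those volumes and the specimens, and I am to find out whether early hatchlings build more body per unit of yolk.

"Everything else" bothers me, since it includes whatever is in the intestine. A well that received no food can still hold biofilm, and two days may be enough for a hatchling to fill up and defecate. Its sibling inside the capsule has no access to that film.

The scans may not distinguish debris from yolk, so I will photograph every specimen's underside through a stereomicroscope, cutting where the wall hides the gut. Yolk, foreign matter and feces each get a column, judged against the unhatched siblings.

I will calculate tissue volume gained over yolk volume lost, clutch by clutch and treatment by treatment, only for times preceding the first foreign matter. That is a proxy, and true conversion efficiency will need dry masses. Digitally erasing gut contents from later scans would still leave any tissue grown from them.

If the groups diverge only after swallowing starts, I will describe extra growth in water and leave both feeding and yolk use open. A full gut cannot tell me how much nourishment it supplied.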